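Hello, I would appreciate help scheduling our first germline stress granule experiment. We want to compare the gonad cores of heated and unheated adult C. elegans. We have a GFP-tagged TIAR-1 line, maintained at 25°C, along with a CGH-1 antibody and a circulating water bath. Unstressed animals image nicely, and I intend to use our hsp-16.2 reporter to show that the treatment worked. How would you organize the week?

Build the week around rearing the worms at 20°C. Animals grown at 24°C seldom make large core granules when heated, and I would not trust 25°C either. Your reporter cannot vouch for the cores, because its induction, like oocyte granule formation, survives warm rearing.

- **Beforehand,** check that the GFP is still visible in worms grown at 20°C. If it isn't, use your antibody.
- **On Monday,** plate L1s hatched at 20°C onto ample food, and keep them at a measured 20°C.
- **On Wednesday,** pick mid-L4s and leave them at that temperature for 18–20 hours.
- **On Thursday,** immerse sealed, seeded plates at 31°C for three hours while controls stay at 20°C. Image or fix immediately. Grade core granules as large, small or absent, leaving out perinuclear P granules and recording oocytes separately.

Large granules should appear in the great majority of heated worms and almost no controls. My concern about 25°C extrapolates from limited evidence at 24°C, so add a plate from your usual incubator if you want to test it.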